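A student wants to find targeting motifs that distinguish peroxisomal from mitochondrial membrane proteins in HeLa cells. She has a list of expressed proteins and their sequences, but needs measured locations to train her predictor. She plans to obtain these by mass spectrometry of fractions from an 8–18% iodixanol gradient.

**What could spoil her training labels?** Both organelles may band close together, although mouse liver peroxisomes band distinctly denser when pelleting precedes a denser gradient.

**What should she try?** She should lyse gently and compare profiles across nine successive pellets, reaching 120,000 × g, plus the supernatant. This can separate them better, probably because sedimentation scales with diameter squared.

**What must she verify?** Evidence is narrow and laboratories differ, so she should pilot markers for both organelles and for pelleting's weakest pairs: peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion.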